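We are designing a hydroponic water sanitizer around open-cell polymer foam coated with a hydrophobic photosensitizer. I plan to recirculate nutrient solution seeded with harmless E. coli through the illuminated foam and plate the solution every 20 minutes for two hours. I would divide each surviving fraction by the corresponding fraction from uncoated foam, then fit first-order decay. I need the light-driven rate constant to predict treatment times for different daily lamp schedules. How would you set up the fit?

That fit would give too small a rate constant, and overlong lamp times, if uncoated foam has a background loss that coated foam lacks. Bare rough acrylic loses about half its suspended E. coli in two dark hours, while ZnF16Pc-coated acrylic loses hardly any. A gap that size would take about 0.35 per hour off your constant. Foam in nutrient solution may have a different gap, even a reversed one, so measure it.

Collect full time courses for coated and uncoated foam, each lit and dark, at least in triplicate. Fit ln(Nt/N0) = −kt to each without dividing by any control, check that the plots are straight, and compare the two dark constants.

If they agree, your normalization is fine. Otherwise calculate:

k(sensitizer) = [k(coated, lit) − k(coated, dark)] − [k(uncoated, lit) − k(uncoated, dark)].

The last bracket removes the effect of light alone. Report the uncoated dark constant separately.

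For your schedules, use k(coated, lit) while the lamps are on and k(coated, dark) while they are off.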